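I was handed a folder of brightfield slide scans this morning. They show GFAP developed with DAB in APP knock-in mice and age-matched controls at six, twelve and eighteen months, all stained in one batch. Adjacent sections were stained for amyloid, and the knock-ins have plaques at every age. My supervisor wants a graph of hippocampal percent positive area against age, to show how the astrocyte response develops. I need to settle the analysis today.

These percentages come from counting every sufficiently brown pixel, wherever it lies. Astrocytes crowding around plaques add pixels, while those between plaques may lose GFAP and subtract them. My curve could therefore flatten, or dip under the controls, while focal gliosis worsens. Using a scanner doesn't change that arithmetic.

I need two curves per subregion. I'll outline the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, then threshold the calibrated DAB signal identically throughout. From that same mask, I'll keep only large connected objects, without splitting them or filling holes. For each mouse, summed positive area over summed region area, times 100, gives total coverage. Substituting the retained area gives clustered coverage.

A 1400 µm² minimum is a starting value for 40 µm sections at 10×. I'll adjust it on pilot scans until most lone astrocytes disappear and visible clusters remain, then freeze it.

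I shouldn't assume the curves will diverge, since findings vary and total coverage usually rises. I'll check ours, inspect overlays, and see whether nearby settings give the same answer.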